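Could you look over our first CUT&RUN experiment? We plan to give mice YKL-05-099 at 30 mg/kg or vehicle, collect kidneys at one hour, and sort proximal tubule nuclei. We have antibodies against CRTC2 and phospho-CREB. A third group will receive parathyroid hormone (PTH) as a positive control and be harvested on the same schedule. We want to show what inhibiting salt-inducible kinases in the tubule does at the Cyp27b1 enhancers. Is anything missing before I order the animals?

Add a serum hormone time course and a second, structurally unrelated inhibitor. Your drug acts downstream of PTH, but it can also increase PTH in the blood. The tubule may then show a full hormonal response, several times what kinase inhibition alone would suggest. Sorting nuclei cannot undo that exposure.

1. Start with serum. Assay PTH and the Cyp27b1 suppressor FGF23 from about 30 minutes to 24 hours. Not every lab sees PTH rise with these inhibitors, so be sure to test one and three hours yourself. Calcium and phosphate can look normal while PTH is high. Rising FGF23 may blunt later expression.

2. Include YKL-05-099, SK-124, PTH, and a matched vehicle for each. SK-124 can recruit CRTC2 without increasing PTH or enhancer phospho-CREB, but let your serum results confirm that it leaves PTH alone.

3. Give each treatment its own schedule. Phospho-CREB at these enhancers can peak about half an hour after PTH and be gone by an hour, so your control could appear to fail. For the inhibitors, begin around one hour for chromatin and three to six for mRNA. Pilot the timing with CUT&RUN.

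4. Use CRTC2 to report kinase inhibition and phospho-CREB to report upstream signaling. At each enhancer, divide normalized read density after treatment by that after vehicle. Look at raw counts too, because tiny denominators exaggerate changes.

5. Call changes common to both inhibitors probably on-target. Call those seen only with PTH and a PTH-raising drug probably indirect. Trust a negative SK-124 result only if CRTC2 recruitment shows that it worked.

6. Repeat with PTH or its receptor blocked. Indirect effects should vanish and direct ones remain. Without this step, differences in potency or off-target activity could still explain a mismatch between compounds.

Do not expect the drug to copy every effect of PTH, or the fold changes to carry over to other doses or loci.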